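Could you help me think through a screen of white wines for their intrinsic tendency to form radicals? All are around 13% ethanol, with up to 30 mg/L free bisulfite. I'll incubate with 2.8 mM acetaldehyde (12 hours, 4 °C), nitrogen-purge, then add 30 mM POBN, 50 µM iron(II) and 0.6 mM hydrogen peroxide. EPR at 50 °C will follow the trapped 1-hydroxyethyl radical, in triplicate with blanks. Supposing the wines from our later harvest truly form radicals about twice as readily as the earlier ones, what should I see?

Your free bisulfite is at most roughly 0.4 mM, so 2.8 mM acetaldehyde will bind nearly all of it and stop it consuming the peroxide. Could the leftover acetaldehyde distort the signal? It competes for the oxidant with about 2.2 M ethanol, roughly a thousandfold excess, so it will intercept very little. Every wine also gets the same dose, leaving a similar residue in both harvests. POBN is in ample excess, so adduct formation should track radical production.

You should see the same six-line POBN adduct spectrum in both sets, with the later-harvest wines giving roughly twice the blank-corrected signal at matched times as it builds up.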